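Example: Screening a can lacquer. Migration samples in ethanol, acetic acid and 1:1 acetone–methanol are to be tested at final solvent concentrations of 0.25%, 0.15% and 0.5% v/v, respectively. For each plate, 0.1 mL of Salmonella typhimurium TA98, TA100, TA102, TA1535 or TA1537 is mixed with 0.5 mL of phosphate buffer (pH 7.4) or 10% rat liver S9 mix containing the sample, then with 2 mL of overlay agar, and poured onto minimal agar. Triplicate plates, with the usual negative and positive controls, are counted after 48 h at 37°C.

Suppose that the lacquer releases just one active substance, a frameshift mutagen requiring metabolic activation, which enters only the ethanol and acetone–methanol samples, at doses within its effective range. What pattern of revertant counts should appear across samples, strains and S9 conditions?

Besides the migrant, each sample brings its own solvent, which could in principle kill bacteria or alter reversion. At 0.25% ethanol and 0.5% acetone–methanol, however, you are well below the few percent normally tolerated in this assay, and neither should be mutagenic. Acetic acid at 0.15% is roughly 25 mM, enough to lower the pH somewhat, but the phosphate buffer and the much larger volume of buffered bottom agar limit the exposure. Matched solvent controls share these effects, and appreciable toxicity would show as a thin lawn or reduced counts.

Solvent inhibition of S9 enzymes would not cancel, because the negative control contains nothing to activate. It would have to remove most of the activation to hide an effective dose, though, and at these concentrations it is more likely just to trim the response.

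You should therefore see clear increases in TA98, and probably TA1537, with the ethanol and acetone–methanol samples, only with S9. The relative response of these frameshift strains depends on the mutagen's sequence preference. TA1535 and TA102 should stay near their own backgrounds, as should TA100, although it responds to some frameshift mutagens. All samples without S9, and the acetic acid sample under every condition, should match their negative controls.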